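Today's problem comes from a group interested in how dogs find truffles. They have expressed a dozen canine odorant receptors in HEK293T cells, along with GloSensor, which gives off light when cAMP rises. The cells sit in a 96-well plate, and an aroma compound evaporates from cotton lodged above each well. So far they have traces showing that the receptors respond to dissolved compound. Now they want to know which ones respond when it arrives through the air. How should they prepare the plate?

Most of you would start by drawing off nearly all the medium. The vapor would have less liquid to cross and less to be diluted in, so surely the signal would grow.

Expect it to shrink. Going from 50 µL down to 20 µL can cost you about two thirds of the peak, and a weak truffle receptor could vanish from your list. Your diffusion argument quietly assumed that cells and reporter work equally well at any depth. But a shallow layer may dry and stress the cells, and the medium you discarded contained reporter substrate. Which of these matters is still unresolved.

So load for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent, and leave 50 µL in every well. I do mean every well, or a pipetting difference will look like a better receptor.

The evidence here is narrow, so check it with your dog receptors. Vary the volume in 10 µL steps, going above 50 if the cotton stays clear. Subtract unstimulated wells of equal volume, and compare peaks over at least three independent experiments.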